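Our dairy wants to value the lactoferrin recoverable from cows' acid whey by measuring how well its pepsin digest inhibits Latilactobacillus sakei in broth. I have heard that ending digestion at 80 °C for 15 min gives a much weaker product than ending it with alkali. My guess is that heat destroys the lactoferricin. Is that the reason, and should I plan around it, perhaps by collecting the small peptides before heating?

Yes, plan around the effect. Bovine lactoferrin digest stopped by heat is about twentyfold less potent than pH-stopped digest against at least one strain of L. sakei, so heating could badly undervalue your whey.

Your explanation has not been demonstrated. Heat might damage something, but raising the pH might instead improve potency, perhaps through peptide folding or solubility. Activity also probably involves more than free lactoferricin. The filtered fraction below 10 kDa, where that peptide should be, shows no detectable activity, and the 10–50 kDa fraction is around sixtyfold weaker than the whole digest. Filter losses may play a part, but collecting the small peptides is a poor basis for valuation regardless.

Digest your lactoferrin at 5% (w/v), pH 3.0 and 37 °C for 4 h, using porcine pepsin at 3% of its mass. Slowly bring it to pH 8.0 with 1 M NaOH. Measure minimum inhibitory concentrations across independent batches, alongside intact protein and an enzyme and salt blank.

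You can act without knowing the mechanism. Base your valuation on the whole, pH-stopped digest.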